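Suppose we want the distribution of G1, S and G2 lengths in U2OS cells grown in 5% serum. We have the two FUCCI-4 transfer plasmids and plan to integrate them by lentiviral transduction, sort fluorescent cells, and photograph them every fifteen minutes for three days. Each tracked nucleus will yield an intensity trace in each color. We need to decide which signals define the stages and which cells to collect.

Begin with how the traces arise. Three reporters are destroyed at particular stages. Cdt1 accumulates in G1 and falls as S begins, Geminin rises through S into G2, and SLBP falls after S. These changes locate both interphase boundaries. H1-Maroon1 stays visible throughout and adds only mitotic condensation.

Next, the traces time the engineered cell. Stable lentiviral H1-Maroon1 can impair U2OS proliferation, so sorting on that convenient signal risks longer cycles without supplying any boundary we need. It follows that we should excise it before packaging. Confirm the sites, digest the SLBP plasmid with EcoRI, religate the purified backbone and sequence it. With only oscillating colors left, each vector needs its own resistance marker.

Finally, brightness reflects time spent accumulating protein as well as expression level. A cell that stops before S keeps its Cdt1 and SLBP, so the brightest double-positive cells are often quiescent or senescent. We therefore collect G1 at low Geminin, modest Cdt1 and moderate SLBP.

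The growth penalty rests on little evidence, so compare the finished line with untransduced cells in the same serum.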